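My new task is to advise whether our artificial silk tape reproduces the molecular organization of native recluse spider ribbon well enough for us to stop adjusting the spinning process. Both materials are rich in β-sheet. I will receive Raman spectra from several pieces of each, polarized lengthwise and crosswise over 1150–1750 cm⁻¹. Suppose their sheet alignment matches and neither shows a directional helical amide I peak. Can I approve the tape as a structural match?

Two zeros need not mean the same arrangement. Recluse ribbon can have unpolarized helical amide I while other helix-associated bands are polarized, for reasons still unsettled, and our tape may behave differently. For both materials, I need P = (I∥ − I⊥)/(I∥ + I⊥) from fitted heights at 1266 and 1416 cm⁻¹ alongside 1658 cm⁻¹, checking that it survives changes to neighboring peaks. Only three near-zero values justify "no detectable helix alignment." If the extra bands stay polarized in either material, I will approve the sheet alignment alone and leave the helix match unresolved.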